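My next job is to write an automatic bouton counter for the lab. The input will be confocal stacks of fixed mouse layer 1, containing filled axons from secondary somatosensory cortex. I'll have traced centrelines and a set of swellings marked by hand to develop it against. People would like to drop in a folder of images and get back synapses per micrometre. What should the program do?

The natural first attempt is to detect peaks in axon width and tune a threshold until they match the hand marks. That would give me a good swelling detector with all the annotators' biological errors. On these axons, only around 63% of swellings are likely to be synaptic, though the evidence for that number is slim. Raising the threshold enriches for synapses without assuring them, and a width detector can't see those on unswollen shaft.

So my default output will be varicosities per micrometre, N/L. I won't hard-code a conversion, since the answer varies by lab and users need to check their material. I'll expose two settings: p for the share of detections that are synaptic, and s for the share of real presynaptic sites detected. The program will tabulate p × N / (s × L) over a broad grid, separately for each group.

Where someone's conclusion shifts across that grid, we'll freeze the threshold and measure both settings against volume electron microscopy of the same axons, shafts included. I'll enable the "bouton density" column only when measured values are entered.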